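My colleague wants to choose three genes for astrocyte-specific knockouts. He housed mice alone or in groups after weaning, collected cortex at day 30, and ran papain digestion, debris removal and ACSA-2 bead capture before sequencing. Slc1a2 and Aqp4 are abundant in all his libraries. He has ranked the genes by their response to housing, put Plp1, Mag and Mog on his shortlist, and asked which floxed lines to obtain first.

He should hold the mouse order until he knows which cells supplied those transcripts. ACSA-2 eluates from month-old cortex can be about one-third O4-positive oligodendroglia, probably because some display the target antigen, ATP1B2. If their share varies with housing, myelin genes will appear regulated. Abundant Aqp4 speaks only for the majority population.

The most useful change is to repeat the isolation with those cells removed beforehand. After Fc blocking, he should incubate the cleared suspension with anti-O4 beads for 15 minutes at 2–8°C, wash it and pass it through a magnetic column. The unbound cells and column washes then go into ACSA-2 labelling and selection on new columns. Adding both beads together would trap the astrocytes too.

Purity in the mid-eighties is a reasonable hope, though it is not well replicated. He should measure the O4-positive fraction by flow cytometry in each housing group and rebuild his ranking from the cleaner samples. Some carry-over will remain, so a myelin gene deserves a knockout only if in situ hybridization clearly places its RNA within astrocytes.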